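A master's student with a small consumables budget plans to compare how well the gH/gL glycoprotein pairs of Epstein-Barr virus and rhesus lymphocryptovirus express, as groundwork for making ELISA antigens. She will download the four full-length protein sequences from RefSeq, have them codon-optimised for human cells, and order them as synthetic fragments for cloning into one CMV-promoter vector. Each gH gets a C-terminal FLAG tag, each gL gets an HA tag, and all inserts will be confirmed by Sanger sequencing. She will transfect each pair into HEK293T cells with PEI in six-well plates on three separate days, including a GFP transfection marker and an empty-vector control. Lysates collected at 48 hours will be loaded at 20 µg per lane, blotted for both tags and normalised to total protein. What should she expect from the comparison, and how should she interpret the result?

Both pairs would be expected to give detectable gH and gL, and as close relatives they may express similarly, although a severalfold gap is possible. A shared vector, codon optimisation and common tags remove several trivial explanations, while GFP and three separate transfections should expose uneven delivery.

Synthesis from RefSeq, however, takes for granted that each entry encodes a working protein. That is safe for a heavily sequenced virus such as EBV, but less so for the rhesus virus, whose reference has far less independent support. A misassigned start or sequencing error could spoil a signal peptide or the fold, and because gH needs gL to mature, one faulty entry could depress both bands. Sanger sequencing would confirm only that the ordered sequence had arrived. Such an error is far from certain, but it would look like a reproducible species difference.

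The more predictable risk lies in the readout. Lysate blots track yield when the product is to be harvested from cells, whereas gH/gL antigen is usually collected as a secreted complex. Full-length gH is membrane-anchored, and its lysate band includes misfolded protein retained in the endoplasmic reticulum. The pair with the stronger bands could therefore be the poorer source of antigen.

Before ordering, she should align all four proteins with other isolates and related primate viruses, resolving any odd start, missing conserved cysteine or abruptly divergent stretch. She should also redesign the comparison around secretion, ending each gH before its transmembrane segment, keeping both tags C-terminal, and blotting equal volumes of medium beside the lysates. Both chains appearing in the medium would indicate a promising antigen, while gH confined to the lysate would suggest trouble with folding or assembly. Any consistent gap should be read as a difference in yield between these constructs in HEK293T cells, with no implication for how the two viruses express them.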